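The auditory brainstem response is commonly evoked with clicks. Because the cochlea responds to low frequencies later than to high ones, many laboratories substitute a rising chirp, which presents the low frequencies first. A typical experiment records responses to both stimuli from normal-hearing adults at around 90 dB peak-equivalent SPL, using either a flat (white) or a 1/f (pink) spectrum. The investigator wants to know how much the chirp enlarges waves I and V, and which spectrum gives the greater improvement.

Expect more improvement with white stimuli, even for wave V. Pink seems preferable because dispersion is greatest at low frequencies, but a loud chirp shrinks basal contributions as well as realigning them. Intense low frequencies also excite the base, and the chirp probably separates this drive from the local high-frequency drive. Pink spectra deepen the loss, from a few percent to as much as a third, without raising the percentage apical gain. Wave I, which depends more on the base, may then gain nothing.

Shifting click responses in time cannot show this loss, so measure it:

1. Match each click and chirp in magnitude spectrum and energy.
2. Record both in quiet and in spectrally matched noise highpassed at 8, 4, 2, 1 and 0.5 kHz. Subtract successive responses to isolate bands.
3. Align each band's pair and integrate absolute amplitude over about 2–5 ms (wave I) and 5–9 ms (wave V).
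4. Calculate 100 × (chirp − click)/click, bootstrapping over participants. Pure synchronization predicts no negative values.

The evidence is limited, and the ordering may differ near threshold or with hearing loss.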